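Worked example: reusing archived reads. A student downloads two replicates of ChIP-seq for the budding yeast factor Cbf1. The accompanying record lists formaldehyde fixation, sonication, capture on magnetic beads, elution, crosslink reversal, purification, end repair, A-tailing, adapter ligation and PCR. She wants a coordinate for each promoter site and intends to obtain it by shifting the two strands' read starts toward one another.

Whether strand shifting works depends on what created the read ends. When Tn5 adds adapters to bead-bound chromatin, it can favor long fragments and scatter each strand's ends on both sides of the protein, which no shift can undo. This record specifies ligation to purified, sonicated DNA, so that problem does not arise. Forward ends should lie left of each site and reverse ends right. The student should proceed as intended: measure the separation d between the two lobes, move each strand inward by d/2, smooth, and take the summit.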